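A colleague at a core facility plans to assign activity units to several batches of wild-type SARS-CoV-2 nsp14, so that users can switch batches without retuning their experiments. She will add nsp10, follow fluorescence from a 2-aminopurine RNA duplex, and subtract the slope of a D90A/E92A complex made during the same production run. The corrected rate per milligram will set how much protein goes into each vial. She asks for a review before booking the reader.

Her zero point is itself an enzyme preparation, and it changes with every run. This mutant can produce a slow signal with nsp10 on her type of reporter. That may not hold for many preparations, and other groups report nothing by FRET or gel, so she needs to examine hers. Subtracting real activity would understate the units and overfill the vials, possibly by a different amount each time.

I would make RNA in buffer the zero point and treat every mutant batch as an unknown. She should add wells for each separately purified subunit, keep concentrations equal to those in the complexes, and read far beyond the end of the wild-type reaction. Comparable signal from a lone subunit and the mutant complex points to RNase and calls for repurification. Signal only from the pair shows dependence on nsp10. Since her proteins share a production run, she should retest fresh mutant from equipment with no wild-type history before calling that intrinsic activity.

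I recommend booking the reader with those wells added, and setting vial contents from wild-type rates minus the buffer-and-RNA slope.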